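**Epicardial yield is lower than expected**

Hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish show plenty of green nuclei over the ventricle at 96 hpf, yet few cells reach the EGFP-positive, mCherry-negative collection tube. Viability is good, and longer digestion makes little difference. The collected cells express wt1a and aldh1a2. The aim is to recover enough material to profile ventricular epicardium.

**Likely cause:** Some of the missing cells may lie just above the red threshold. A subset of ventricular epicardium is weakly mCherry-positive in this line. Pooling more hearts would raise the yield while preserving the loss, leaving a sample probably weighted toward the outflow tract, which also expresses wt1a and aldh1a2.

**Remedy:** Plot mCherry for every live, green singlet against an EGFP-only control. Then examine intact hearts of the same age by confocal microscopy, with the red channel sensitive enough for faint signal. Use individual sections, because projections merge epicardium with the muscle beneath it, and note where the double-positive cells lie.

If they belong to the epicardial layer, widen the gate to take them in, or give them their own tube. Reserve the cardiomyocyte gate for red cells without EGFP. Since true doublets remain possible, confirm that sarcomeric transcripts are low relative to sorted cardiomyocytes.

**Caution:** The source of the faint signal is unknown, and the gain in yield is uncertain. Judge it from your own image counts.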